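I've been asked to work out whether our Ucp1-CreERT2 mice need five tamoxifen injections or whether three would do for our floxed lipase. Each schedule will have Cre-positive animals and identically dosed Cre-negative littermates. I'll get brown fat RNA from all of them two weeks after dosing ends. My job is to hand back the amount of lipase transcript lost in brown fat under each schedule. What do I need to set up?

Does the choroid plexus matter here? I know this driver can show Ai9 recombination in a few cells there, with target deletion still unconfirmed. I'd want a reporter survey before claiming tissue specificity, and an allele test before pinning a whole-body effect on brown fat. But I'm only measuring transcript loss in brown fat itself, and the plexus signal cannot change that answer. I'll run the usual qPCR, normalize to stable reference genes, compare each group with its own treated Cre-negative littermates, and report the percentage lost for each schedule.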